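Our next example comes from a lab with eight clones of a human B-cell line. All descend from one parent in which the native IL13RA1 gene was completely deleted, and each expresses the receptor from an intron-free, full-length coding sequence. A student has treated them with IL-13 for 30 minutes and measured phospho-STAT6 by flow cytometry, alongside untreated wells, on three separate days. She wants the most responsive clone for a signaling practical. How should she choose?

You may remember that this readout can get us into trouble when we compare people. Human donors make different amounts of a truncated IL-13Rα1, which lets STAT6 become phosphorylated but interferes with later gene induction. Someone can look excellent at half an hour and have little to show the following morning. In that setting, we rank on next-day CD23 above an untreated culture of the same age.

Now look at where these clones get their receptor. The truncated form is an alternative transcript of the native gene, and that gene is gone. The replacement encodes only the complete protein. None of the clones has the isoform, so she can go ahead and rank on phosphorylation.

Let's walk through it. First, she gates on single cells that were alive at fixation, using the same strategy throughout. She checks that viability is comparable and that the signal sits within the detector's range.

Second, for each clone on each day, she takes the median pSTAT6 fluorescence with IL-13 and subtracts the median of its untreated well. That keeps a clone with high background from winning unfairly.

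Third, she looks at the histograms. A single population that shifts cleanly is what she wants for teaching. Two peaks might mean that some cells have silenced the construct.

Fourth, she ranks the clones within each day, since staining intensity can change between runs, and asks whether the same ones keep coming out on top. If two trade places, she can call them tied and take whichever grows more reliably.

Finally, she titrates IL-13 on the winner to find a dose for the class, and freezes a stock.

She has no need for an overnight CD23 assay or isoform PCR to make this choice. The data she has already measure the signaling that her students will be studying.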